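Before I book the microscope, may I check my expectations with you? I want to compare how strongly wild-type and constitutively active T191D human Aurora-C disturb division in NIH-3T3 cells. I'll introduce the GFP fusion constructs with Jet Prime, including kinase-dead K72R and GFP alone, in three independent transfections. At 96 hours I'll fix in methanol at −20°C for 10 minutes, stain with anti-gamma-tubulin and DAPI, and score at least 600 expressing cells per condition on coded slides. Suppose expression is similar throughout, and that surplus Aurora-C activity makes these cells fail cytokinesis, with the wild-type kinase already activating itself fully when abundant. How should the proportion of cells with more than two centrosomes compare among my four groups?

Let me start with how the extra centrosomes arise. A cell that fails cytokinesis keeps both centrosomes, then duplicates them in the next S phase, giving four. NIH-3T3 cells cycle in roughly a day, so 96 hours leaves time for expression, a failed division and reduplication, even if some tetraploid cells arrest.

Would T191D do more than wild type? The substitution is meant to mimic activation-loop phosphorylation, which helps only when that phosphorylation is limiting. On your assumption, abundant wild-type kinase already activates itself fully, so at similar expression the mutant has no advantage. K72R adds no kinase activity, so it shouldn't drive this route to extra centrosomes.

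I do wonder about attaching a 27 kDa GFP to a kinase of roughly 35 kDa. To change the comparison, though, the tag would have to disable the kinase, disrupt division itself, or affect one variant differently. Aurora kinases generally tolerate terminal GFP, which folds as a separate domain, and your three fusions carry the same tag and differ only by point mutations. GFP alone covers the effects of the fluorescent protein and transfection, while K72R covers the presence of an equally bulky fusion without activity. An excess over both therefore points to kinase activity, and I wouldn't redesign anything because of the tag.

With 600 cells per condition, counting error is at most about two percentage points as a standard error. That is ample for a substantial rise, although a small gap between the active constructs should be judged against the variation among your three transfections.

I would expect wild type and T191D to give similar, clearly raised proportions of cells with more than two centrosomes, many also binucleate or multinucleate, with K72R and GFP alone both low and near background.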